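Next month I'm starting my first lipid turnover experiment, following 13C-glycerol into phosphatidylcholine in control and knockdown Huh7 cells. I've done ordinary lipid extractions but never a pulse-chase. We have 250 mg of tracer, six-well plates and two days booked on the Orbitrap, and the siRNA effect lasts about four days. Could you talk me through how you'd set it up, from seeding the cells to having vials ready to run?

I'd pulse about 48 hours after transfection and chase for 24 hours, which fits comfortably inside your knockdown. Reverse transfect around 150,000 cells per well. Two conditions at five times in triplicate take 30 wells, plus unlabelled controls and wells to check knockdown at both ends. Aim for three independent transfections, after a small pilot to confirm measurable labelling and decay.

Pulse for six hours with 1 mM uniformly labelled glycerol in 2 mL of medium with dialysed serum. That uses about 0.2 mg per well, so you have plenty. If labelling is weak, pulse overnight. Wash twice with warm medium, add medium with 10 mM unlabelled glycerol, and harvest at 0, 3, 6, 12 and 24 hours, extending to 36 if decay is slow. Use a separate plate for each time so the others stay warm.

To harvest, rinse with cold PBS, scrape into cold methanol and add a deuterated PC standard. Do your usual extraction in glass, keeping the protein for normalisation. Dry under nitrogen and store at -80 °C. On the day, redissolve in 100 µL of 1:1 isopropanol and methanol, spin, and transfer to vials with inserts.

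At 20 minutes per injection, 90 samples take 30 hours, leaving room for controls, blanks and pooled QCs. Randomise the order, follow M+3 for each PC species after natural abundance correction, and fit the decay from its peak. Use labelled PC per well as well as percentage enrichment, because growth alone dilutes the label.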